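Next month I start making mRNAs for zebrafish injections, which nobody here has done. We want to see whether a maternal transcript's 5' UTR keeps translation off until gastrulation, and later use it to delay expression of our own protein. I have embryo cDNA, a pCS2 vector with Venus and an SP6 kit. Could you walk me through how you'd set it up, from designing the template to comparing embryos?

I'd compare Venus mRNAs with and without your UTR, co-injecting mCherry mRNA as a reference.

1. Check the maternal 5' end using CAGE data or 5' RACE, since maternal and zygotic start sites often differ.
2. Amplify the UTR from cleavage-stage cDNA and clone it just after the SP6 start, joined seamlessly to Venus. Make a beta-globin leader control with matching start codon context.
3. Linearise after the SV40 polyadenylation signal, usually with NotI, provided your insert lacks the site.
4. Transcribe 1 µg with cap analogue, which some kits omit. Treat with DNase, purify, check on a gel and freeze aliquots at −80 °C.
5. Inject 1 nl at the one-cell stage, trying 10, 30 and 100 pg reporter with 50 pg mCherry. Favour the lowest detectable dose, since excess can saturate repressors.
6. Keep at 28.5 °C and image hourly from 2 to 10 hours, using 20 embryos per construct from each of three clutches. Subtract uninjected background and compare Venus/mCherry ratios.
7. Measure reporter RNA by random-primed RT-qPCR to exclude stability differences.

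Look for Venus accumulation accelerating relative to the control after about 5.5 hours, allowing for maturation. If it doesn't, add the native 3' UTR, which often controls maternal timing. Before swapping in your protein, check early leakiness by western blot.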